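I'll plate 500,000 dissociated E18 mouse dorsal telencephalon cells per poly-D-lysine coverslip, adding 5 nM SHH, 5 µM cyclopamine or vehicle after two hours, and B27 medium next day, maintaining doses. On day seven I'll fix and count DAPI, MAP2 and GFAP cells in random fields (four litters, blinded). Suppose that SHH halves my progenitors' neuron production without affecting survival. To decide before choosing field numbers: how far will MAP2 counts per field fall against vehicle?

MAP2 counts will fall by much less than half, perhaps roughly 5–15%, which could disappear into variation between coverslips and litters.

By E18, cortical neurogenesis is nearly finished. Most cells I plate will already be post-mitotic neurons, and the remaining progenitors are turning towards making glia. Those existing neurons will stain for MAP2 on day seven just like new ones, and with survival unchanged, SHH won't alter their number.

The fall therefore equals half the fraction of vehicle neurons born in culture. If that fraction is 20%, as a rough guess, a field of 100 neurons contains 80 old and 20 new. SHH leaves 80 plus 10, a 10% drop. Dividing by DAPI won't help, since any change in glial proliferation shifts the denominator.

Extra fields would improve precision without removing this dilution. I'll add low-dose EdU to all groups when treatment starts and count EdU-positive, MAP2-positive cells per field, which should show something near the halving. I'll choose field numbers from a pilot of those counts, treating litters as replicates.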